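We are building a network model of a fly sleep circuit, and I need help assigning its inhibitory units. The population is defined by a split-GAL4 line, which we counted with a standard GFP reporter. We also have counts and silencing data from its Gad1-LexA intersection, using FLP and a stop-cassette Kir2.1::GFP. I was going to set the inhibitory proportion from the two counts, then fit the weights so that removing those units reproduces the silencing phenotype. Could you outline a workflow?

First, stain the parent GFP genotype for GABA, and calculate double-positive cells divided by all GFP cells in each brain. Use that fraction to assign your GABAergic units. Your proposed ratio assumes that all Kir2.1 cells belong to the modelled population, but intersections can apparently reach well beyond their parent, with transmitter classes summing to almost double its size. You could end up with too many inhibitory units and too few others.

Second, test your own line, because the evidence for this effect is sparse. Count the parent and all three major transmitter intersections under matched conditions, and compare the sum with the parent. An excess beyond counting error means overlap, outside cells or both, although equality guarantees nothing. Check purity and overlap by GABA staining, compare positions, projections and brightness, and examine controls without FLP or one hemidriver.

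Third, fit the model across the measured spread of GABAergic fractions. Keep the silencing phenotype out of the fit until you have verified that the silenced cells belong to the parent. Otherwise, the weights may absorb effects of neurons that your model does not contain.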